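The protein DYNLL1 recognises a three-residue anchor but grips about eight residues. Changing a nearby phosphorylation site to alanine can weaken its binding, probably by disturbing that wider grip, and phosphorylation then gets the credit. In general, when two functions occupy overlapping ground, an edit to one cannot be assumed to spare the other.

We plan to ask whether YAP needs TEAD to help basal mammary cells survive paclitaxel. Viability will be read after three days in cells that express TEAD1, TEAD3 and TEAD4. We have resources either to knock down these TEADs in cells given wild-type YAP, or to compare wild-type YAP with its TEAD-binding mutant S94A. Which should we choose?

The second option also edits a small site and interprets the outcome through its best-known use, so any neighbouring function lost would be counted under the wrong heading. TEAD binding stands where phosphorylation stood, and association with serum response factor (SRF) is the bystander. If protection runs through SRF, the mutant could falsely implicate TEAD. Whether it does is unknown. With DYNLL1 one can place substitutions outside the known footprint, but here we have no validated substitution that separates the partners.

Choose the knockdown. S94A weakens association with both TEAD and SRF, and eliminates IL6 and mammosphere responses that grow stronger when TEAD is depleted. Prepare four groups, crossing vector or wild-type YAP with control or triple TEAD shRNA, and express survival relative to each group's untreated cells. Confirm that CYR61 and ANKRD1 drop. Then compare YAP's survival advantage over vector in the two backgrounds. Its disappearance in otherwise healthy cells supports a need for TEAD, while an undiminished advantage argues against one.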